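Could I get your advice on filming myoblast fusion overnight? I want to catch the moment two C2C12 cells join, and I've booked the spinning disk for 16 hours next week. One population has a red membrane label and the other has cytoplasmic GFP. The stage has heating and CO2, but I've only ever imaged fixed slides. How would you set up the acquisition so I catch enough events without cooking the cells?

Start with a 20x dry objective, 10 to 15 positions and one frame every 5 minutes, taking three to five slices about 3 µm apart. That will catch GFP spreading into a red cell, your clearest sign of fusion. For finer timing, image fewer positions every 1 to 2 minutes.

The age of the culture matters most. Mix the populations equally in a glass or polymer imaging dish coated with laminin or gelatin, switch to 2% horse serum near confluence, and film about 48 to 72 hours later. Set up dishes a day apart and choose one with its first small myotubes. Pick fields where elongated red and green cells touch.

Begin at around 5 to 10% laser power and 100 to 200 ms exposures, with 2x2 binning, then use the least light that shows cell outlines. Grainy images are fine. Skip Hoechst, as the dye and violet light stress cells.

Use phenol red free medium, humidify the chamber and let the dish settle on the warmed stage for an hour. Turn on hardware autofocus and watch the first few cycles before leaving.

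If possible, do a two hour trial this week. Blebbing, rounding or fading means you should reduce the light. Afterwards, compare filmed fields with unfilmed ones to check that imaging did not suppress fusion.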